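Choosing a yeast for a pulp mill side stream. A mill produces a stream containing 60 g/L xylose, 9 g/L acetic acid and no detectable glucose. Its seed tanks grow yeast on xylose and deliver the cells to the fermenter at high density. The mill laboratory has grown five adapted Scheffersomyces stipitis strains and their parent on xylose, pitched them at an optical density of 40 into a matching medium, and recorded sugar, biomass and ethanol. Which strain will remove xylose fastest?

A screen should put cells in the state they will have in production. Where yeast consumes glucose first, as in whole hydrolyzate, it must then induce xylose metabolism under acid stress. Adaptation can improve that transition without raising the induced rate, so such processes call for comparing glucose-grown and xylose-grown inocula, which may rank strains differently.

At this mill, the seed is raised on xylose and the stream lacks glucose. The cells arrive induced and have no transition to make. The existing xylose preculture is therefore the right one, and the data can be analyzed as they stand.

Choose one interval for all flasks, from pitching to a sample taken before any runs out of xylose. Divide the fall in xylose concentration by the product of elapsed time and mean biomass concentration. Express each result relative to the parent, rank the strains, and check that the leaders also give good ethanol yields. Finally, run the best candidates in the actual stream and compare volumetric rates too, since a strain that is fast per cell may grow poorly there.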